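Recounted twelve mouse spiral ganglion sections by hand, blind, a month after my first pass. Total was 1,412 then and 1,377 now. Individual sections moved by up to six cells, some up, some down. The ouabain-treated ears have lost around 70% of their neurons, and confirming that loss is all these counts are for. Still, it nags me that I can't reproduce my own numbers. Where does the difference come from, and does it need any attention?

The difference comes from borderline calls, and it needs no attention. Your totals differ by 35 cells, or 2.5%, which is good repeatability for hand counting.

Every section has a few grazed nuclei, faint profiles or overlapping cells that could reasonably go either way. Those account for the movement in both directions, and being slightly stricter on the second pass would explain the lower total. Neither could create or hide a 70% loss.

Keep your first-pass counts for the analysis, so all sections are treated alike, and skip a third pass. The recount has earned you a useful line for the methods: "A blind recount of twelve sections by the same observer one month later differed from the original total by 2.5%."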